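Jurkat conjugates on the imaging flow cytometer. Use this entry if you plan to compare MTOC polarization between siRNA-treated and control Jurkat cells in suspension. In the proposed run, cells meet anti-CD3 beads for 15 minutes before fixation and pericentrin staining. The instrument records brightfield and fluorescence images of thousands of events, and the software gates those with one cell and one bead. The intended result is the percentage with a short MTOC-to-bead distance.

A gate for one cell and one bead also admits cells with a bead inside them. Jurkat cells can engulf anti-CD3 beads, so a short distance may reflect uptake, and collecting more events won't resolve that. Our default is therefore a flat surface imaged by confocal microscopy.

1. Treat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C. This presents the stimulus on something that cannot be engulfed.
2. Bind UCHT1 anti-CD3 at 1 µg/ml to 1 × 10^5 cells for 20 minutes on ice. The cold holds back the response until plating.
3. Give the cells 15 minutes in the chambers at 37°C, followed by 20 minutes in warm 4% paraformaldehyde, so that all samples stop at the same stage.
4. Stain the MTOC and record z-stacks of random fields. Score all cells, at least 70 per condition, to avoid selecting convincing examples.
5. Require the MTOC to be central and at the glass in xz and yz views, since a top view hides its height. Set numerical cutoffs with cells on a non-activating adhesive surface. Consider dividing MTOC height by cell height too, because spreading flattens cells.

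If the project needs the cytometer, qualify the bead assay first.

6. Add fluorescent anti-mouse IgG after fixation and before permeabilization. It reaches the mouse antibody on exposed beads but leaves enclosed beads unlabeled. Free beads confirm that the stain works.
7. Add a membrane or actin stain and examine 50–100 contacts per condition in confocal stacks. Sort them into external, deeply wrapped and enclosed, because deep wrapping at a real synapse can resemble uptake.
8. Compare the conditions, since discarding many cells could leave an unrepresentative sample. If uptake is rare and similar, use the cytometer with the exposure stain, score only external beads and report exclusions. If it is common or unequal, use the chambers.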